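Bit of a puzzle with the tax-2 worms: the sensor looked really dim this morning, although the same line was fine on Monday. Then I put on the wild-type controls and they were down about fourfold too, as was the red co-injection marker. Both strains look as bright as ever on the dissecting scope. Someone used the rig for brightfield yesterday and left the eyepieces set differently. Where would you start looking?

Start with the eyepiece/camera selector, which was probably left in a split position. If it sends 80% to the eyepieces and 20% to the camera, that would give about the drop you saw. With both colors down in both strains, and normal brightness on the dissecting scope, your worms are fine.

Set it to 100% camera and reimage a control at Monday's settings. If it's still dim, look for a DIC analyzer or polarizer left in the light path, which also costs a lot of signal. Next, check for a neutral density filter or partly closed aperture diaphragm on the excitation side, and then compare lamp power, binning and gain with Monday's metadata. If all of that matches, clean the objective and have the lamp and light guide checked.

This morning's dF/F traces may be usable after background subtraction, though they'll be noisier, and their raw intensities aren't comparable with Monday's. Once the signal is back, tape a photo of the correct lever positions to the rig.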